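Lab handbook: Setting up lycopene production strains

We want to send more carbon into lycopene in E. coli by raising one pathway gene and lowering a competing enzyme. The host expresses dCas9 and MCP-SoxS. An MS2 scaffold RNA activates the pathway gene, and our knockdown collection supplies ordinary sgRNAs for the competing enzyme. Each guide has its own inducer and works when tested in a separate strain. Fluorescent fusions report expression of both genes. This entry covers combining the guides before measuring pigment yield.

Rebuild the knockdown guide on the activator's MS2 scaffold before combining them. Plain sgRNA appears to capture dCas9 more effectively, so it can remove much of the activation even without a target.

1. Use one backbone for both guides, such as b2 with a single 3′ MS2 hairpin, so they compete on similar terms.
2. Aim the activator about 81 bases upstream of the transcription start and the knockdown guide downstream of its promoter. A guide bound there still represses despite recruiting SoxS.
3. Provide enough MCP-SoxS for two guides, since both now bind it. Watch the background, which may rise too.
4. Keep expression moderate and leak low, because matched guides can still saturate dCas9.
5. Read both fusions with neither inducer, each separately and both together, to confirm knockdown at your site.
6. Repeat with a targetless knockdown guide. If inducing it lowers activation, reduce its expression while preserving adequate repression.

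Results differ between labs, and the affinity difference is inferred, so complete these checks before interpreting yields.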